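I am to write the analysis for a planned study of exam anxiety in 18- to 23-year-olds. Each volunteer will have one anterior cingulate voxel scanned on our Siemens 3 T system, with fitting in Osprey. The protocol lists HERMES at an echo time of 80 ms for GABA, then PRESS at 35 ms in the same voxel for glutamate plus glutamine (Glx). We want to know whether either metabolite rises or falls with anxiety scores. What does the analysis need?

Seeing HERMES and Glx on the same page makes me pause. Trouble comes when Glx is taken from the HERMES sum or GABA difference spectrum and read as though it were the conventional measure. In the cingulate of people this age, on a setup like ours, neither estimate reliably orders participants as short-echo-time PRESS does, and rescaling leaves their order untouched. Results differ between labs, so if I wanted to make that swap, I would first check the rank correlation in our own paired scans.

But where does our Glx come from? It comes from the 35 ms PRESS scan, which is the conventional measure itself. HERMES supplies only GABA, one of the things it was designed for, and the disagreement over Glx says nothing against that. Nothing is being substituted, so I have no agreement to demonstrate before starting.

I will fit both acquisitions, apply our usual quality checks, and relate HERMES GABA and PRESS Glx to the anxiety scores. The protocol goes ahead as written.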